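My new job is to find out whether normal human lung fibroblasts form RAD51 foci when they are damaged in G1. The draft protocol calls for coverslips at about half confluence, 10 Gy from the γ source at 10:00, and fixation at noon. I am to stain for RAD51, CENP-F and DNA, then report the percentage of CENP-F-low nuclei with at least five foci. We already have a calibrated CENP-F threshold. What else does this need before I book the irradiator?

The question concerns the phase at 10:00, but my stain reports the phase at noon. In proliferating fibroblasts at this dose and time, cells irradiated before division can pass through mitosis and appear as G1 cells with RAD51 foci. I can't count on the G2 checkpoint to prevent that. The parents may be G2 cells that escape arrest or cells already in mitosis. Our calibration recovers none of this history, and a short EdU pulse would miss cells that had finished S phase.

So I need a parallel culture that cannot divide.

1. I'll seed four sets: vehicle with sham exposure, vehicle with 10 Gy, nocodazole with sham exposure, and nocodazole with 10 Gy.
2. At 09:00 I'll add 50 ng/mL nocodazole or matching vehicle. It stays on through irradiation and until fixation at noon.
3. I'll stain all four sets together and use the same thresholds throughout.
4. I'll check that the nocodazole coverslips have no anaphases or telophases, and that their irradiated S/G2 cells still form RAD51 foci normally. If either check fails, I'll try another mitotic inhibitor or live tracking.
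5. If early S cells or cells slipping out of arrest could enter my G1 gate, I'll try keeping EdU present throughout and accepting only EdU-negative, CENP-F-low, 2N nuclei. I need to settle that before the run.
6. I'll compare the RAD51-positive fraction of G1 nuclei with and without the drug, reading each against its own sham.

Once the block is verified, that comparison decides what I report. If the fraction is unchanged, carry-over is negligible under our conditions. If it drops partway, I can credit G1 with no more than what remains. If it drops to background, I'll report the foci as carry-over and keep the block in future runs.

This costs only a few more coverslips, so I'll seed all four sets for the first session.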